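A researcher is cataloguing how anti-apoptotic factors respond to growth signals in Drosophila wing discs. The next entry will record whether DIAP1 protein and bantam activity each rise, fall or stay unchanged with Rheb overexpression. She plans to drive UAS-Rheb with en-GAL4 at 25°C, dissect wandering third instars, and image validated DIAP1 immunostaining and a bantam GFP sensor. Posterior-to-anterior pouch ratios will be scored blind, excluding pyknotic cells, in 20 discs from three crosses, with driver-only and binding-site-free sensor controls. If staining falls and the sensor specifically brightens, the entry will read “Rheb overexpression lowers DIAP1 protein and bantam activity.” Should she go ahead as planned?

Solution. The proposed entry states a direction of change in two readouts, without claiming a mechanism. The task is therefore to see whether anything other than Rheb overexpression could produce weaker DIAP1 staining and a brighter sensor in the posterior pouch.

Start with the sensor, which is a constitutively transcribed GFP carrying bantam target sites, so brighter means less repression. Rheb activates TORC1 and can alter translation and cell size, either of which might change GFP intensity independently of bantam. The sensor lacking binding sites experiences those same effects, however, and the conclusion requires specific brightening. That alternative is covered, and the sign is being read correctly.

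Next consider the driver. The en-GAL4 line is an insertion at a patterning gene, and the two compartments it distinguishes are not naturally identical. Any baseline asymmetry, or effect of GAL4 itself, will also appear in driver-only discs. The anterior could respond somewhat to its overgrowing neighbour, but reading the ratio against that control is a reasonable standard for a catalogue, with the manipulated compartment much the likelier source of a shift.

Then consider the cells being measured. Dying cells lose DIAP1, so apoptosis could masquerade as regulation, but pyknotic cells are excluded, and a few early apoptotic cells are unlikely to shift a whole compartment. Enlarged cells could dilute the protein, yet lower concentration is still a fair meaning of lower DIAP1 in stained tissue. The antibody also measures the protein itself, so no inference from a transcriptional reporter is needed. Whether the fall reflects synthesis, turnover or feedback from growth lies outside the wording.

She should go ahead as planned. Blind scoring of 20 discs from three crosses should reveal a consistent, moderate shift, and the existing controls address the most plausible artefacts. If the stated pattern appears, the entry can be written as proposed, with good confidence that it describes the wing pouch under these conditions.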